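A cell glows green from a reporter gene with a target sequence attached behind it. Add a silencing RNA, and the dimming tells you its potency. But RNAs that cut far down a long target can leave more glow, possibly because translation continues, and so they seem weaker than they are.

Now picture mice with compressed spinal cords on a walkway. Short, wide steps are scored as weakness, yet the group with worse gait can be the better swimmers. They are probably guarding against pain. The mechanisms are unrelated, but in both cases the groups differ in a second trait that leaks into the score.

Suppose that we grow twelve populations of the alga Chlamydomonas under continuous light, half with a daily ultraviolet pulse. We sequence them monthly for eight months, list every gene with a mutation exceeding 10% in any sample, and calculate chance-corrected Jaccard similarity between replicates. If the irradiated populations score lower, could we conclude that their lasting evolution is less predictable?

Here too, the treatment may change something besides the property we care about, and any score sensitive to that will misrank the groups. Our counterpart of distance, or pain, is the number of mutations glimpsed once. Ultraviolet light may well increase it. Take two populations sharing six of their eight lasting genes: they score 6/10. Give each five private, fleeting ones, and they score 6/20, with their lasting evolution unchanged.

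So we couldn't conclude that yet. A mutation can cross 10% briefly, and subtracting a tiny chance overlap won't restore the loss. We need no new reporter or swimming test, however. Tally each mutation's detections before assigning genes, and repeat the comparison with only those seen twice or more. Report both effect sizes. If the gap shrinks towards zero and irradiated populations have more transient-only genes, transients probably explain it. If it survives, they aren't the whole explanation.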